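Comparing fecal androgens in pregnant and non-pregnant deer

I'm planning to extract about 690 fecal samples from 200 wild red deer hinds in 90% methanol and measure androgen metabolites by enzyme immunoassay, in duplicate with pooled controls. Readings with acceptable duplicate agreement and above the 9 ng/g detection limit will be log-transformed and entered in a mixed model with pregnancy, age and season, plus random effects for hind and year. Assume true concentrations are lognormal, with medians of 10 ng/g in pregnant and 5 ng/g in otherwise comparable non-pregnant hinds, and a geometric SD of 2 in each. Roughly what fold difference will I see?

Following the androgen from hind to spreadsheet, some stays in the pellet during extraction and some is in metabolites that your antibody barely recognizes. Those losses cancel in a ratio unless pregnancy substantially changes recovery or the metabolite mix, and your assumed concentrations give no reason to expect that. Rejecting poor duplicates probably removes a few more low readings, but this should be minor.

The large loss comes at the detection limit, because 9 ng/g is just below the pregnant median and well above the non-pregnant one. With a geometric SD of 2, each doubling is one standard deviation, so the cutoff sits at -0.15 SD for pregnant hinds and +0.85 SD for the others. You keep about 56% of pregnant samples and only the highest 20% of non-pregnant ones.

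The survivors average about 0.70 and 1.40 SD above their respective medians, giving geometric means of roughly 16.3 and 13.2 ng/g. Your mixed model treats these as complete distributions, and its covariates and random effects cannot restore what was discarded.

You will therefore see roughly a 1.2-fold difference, although the true difference is twofold. Age and season effects will be flattened too. Keep the non-detects as left-censored observations at 9 ng/g, exempt them from the duplicate agreement rule, and fit a censored lognormal mixed model, which should recover about twofold under your assumptions. Concentrating the extracts, after checking for matrix interference, would also bring more samples into range.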